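When an outcome takes several steps, evidence from an early one tends to overestimate success, because it survives failures further along.

A gene returned to a Leishmania parasite mutant can produce RNA inside the sand fly without producing detectable protein there. The cause is unknown. Anyone who accepts the RNA as proof of expression may wrongly conclude that the protein cannot restore development.

In engineered T cells, a marker can stain strongly while a receptor made from the same transcript barely accumulates, again without explanation. Matching cultures by that marker makes a missing receptor look like a badly designed one. Both investigators assume that something is in place, and so misread the next experiment.

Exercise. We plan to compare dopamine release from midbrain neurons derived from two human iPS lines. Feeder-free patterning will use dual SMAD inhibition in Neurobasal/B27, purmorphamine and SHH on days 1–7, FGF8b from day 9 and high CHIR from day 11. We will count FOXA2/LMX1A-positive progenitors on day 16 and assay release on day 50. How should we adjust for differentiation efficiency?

Solution. The available denominator records an intermediate state. FOXA2 and LMX1A match the parasite's RNA and the T cell marker, while full midbrain identity, including EN1, matches the unverified protein. Efficiency may be overestimated, perhaps unequally, and a patterning difference mistaken for a release defect.

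Unlike the parallels, this case offers a remedy in the culture medium. Even after FOXA2 is widespread, further purmorphamine can markedly increase EN1-positive cells while FOXA2, LMX1A and OTX2 percentages remain constant. The effect is unexplained and not widely replicated, so test it before adjusting anything.

In each line, run at least three differentiations comparing day-7 withdrawal with 2 µM purmorphamine through day 16, changing nothing else. Choose the duration, and report patterning efficiency, by EN1/LMX1A double-positive cells among all nuclei, with FOXA2 and OTX2 preserved. Before comparing release, confirm that TH-positive neurons from both lines retain EN1 and FOXA2.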